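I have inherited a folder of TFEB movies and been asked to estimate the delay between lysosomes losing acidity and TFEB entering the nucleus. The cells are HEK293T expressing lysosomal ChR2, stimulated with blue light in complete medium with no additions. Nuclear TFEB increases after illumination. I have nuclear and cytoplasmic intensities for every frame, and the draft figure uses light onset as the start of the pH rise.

Movies like these arise because ChR2 inhibits mTOR and sends TFEB into the nucleus even though it initially acidifies lysosomes. The channel passes protons, but it only alkalinises the lumen when V-ATPase is blocked. Nothing blocked the pump here, so I cannot count light onset as the start of acidity loss. What I can report is the delay after ChR2 activation.

I will check the direction in matching cells by loading 10 µg/ml pHrodo Red dextran for six hours, chasing for one, and stimulating at 488 nm. Brightening means acidification, and reversal with bafilomycin would implicate the pump.

For the delay I was actually asked about, I need lysosomal NpHR3.0 stimulated at 594 nm. I will follow lysosomal pHluorin with dim 488 nm light, divide background-subtracted fluorescence by baseline, and time the onset of brightening against flat tag-only controls. Then I will time TFEB under identical stimulation.

Whether NpHR3.0 moves TFEB at all is unestablished. Even if it does, chloride or voltage could contribute, so my wording must allow for that.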